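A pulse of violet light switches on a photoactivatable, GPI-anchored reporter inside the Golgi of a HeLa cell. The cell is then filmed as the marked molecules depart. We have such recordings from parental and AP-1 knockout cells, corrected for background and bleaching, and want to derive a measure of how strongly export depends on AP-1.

Each marked molecule can leave in a sorted carrier, at rate s, or in a microtubule-dependent tubule, at rate b. Approximately, dF/dt = −(s + b)F, so the decay time is τ = 1/(s + b).

The recording reveals only the sum. Losing AP-1 lowers s, but apparently unsorted tubules can raise b enough to leave τ unchanged. Separating the terms requires suppressing b.

Therefore, treat both lines with 10 µM nocodazole for four hours and throughout imaging, alongside untreated dishes. Confirm that controls still export, and photoactivate and measure the scattered stacks using a Golgi marker. Fit F(t) = A·exp(−t/τ) + C, then calculate R = τ(knockout)/τ(parental) for each condition across independent experiments. A larger R in nocodazole suggests a bypass. An R near one can rise to nearly two.

The model also predicts extra tubules in untreated knockouts. Look for them, and check whether they carry a normally separate cargo, since evidence for mixing comes from few cells.

Because nocodazole is nonphysiological, R tests AP-1's role in microtubule-independent export without giving its share of normal traffic.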